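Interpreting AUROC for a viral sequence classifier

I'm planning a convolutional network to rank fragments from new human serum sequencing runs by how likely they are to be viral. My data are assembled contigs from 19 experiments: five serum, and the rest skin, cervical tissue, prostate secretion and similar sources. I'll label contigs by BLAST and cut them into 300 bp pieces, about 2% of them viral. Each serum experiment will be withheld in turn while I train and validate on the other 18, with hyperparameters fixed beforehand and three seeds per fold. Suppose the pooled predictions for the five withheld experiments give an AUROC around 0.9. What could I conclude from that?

The detail that matters most is that you withhold whole experiments. Pieces of one contig cannot fall on both sides of the split, and fixing the hyperparameters beforehand keeps the test runs out of model selection. Common serum viruses, such as anelloviruses, may still appear in both training and test data. Would that flatter the score? It would if you were claiming to discover unfamiliar viral families, but those same viruses will recur in future serum runs, so recognising them is part of the job.

You could therefore conclude that the network ranks fragments well in unseen serum experiments prepared like yours. A randomly chosen fragment that BLAST labels viral will outscore a randomly chosen non-viral one about 90% of the time. Report the five individual AUROCs and the spread across seeds alongside the pooled value, to show how much a single run might differ.

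In practice, this means useful enrichment. As a rough illustration, a curve with that area might recover 80% of viral fragments while passing 17% of the others. If 2% of 10,000 fragments are viral, you would get 160 true hits among about 1,800 selected, or roughly 9%, and the very top of the list would usually be richer. Precision at the number of fragments you can follow up will tell you where to cut. The result supports using the network to prioritise fragments from new serum runs.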